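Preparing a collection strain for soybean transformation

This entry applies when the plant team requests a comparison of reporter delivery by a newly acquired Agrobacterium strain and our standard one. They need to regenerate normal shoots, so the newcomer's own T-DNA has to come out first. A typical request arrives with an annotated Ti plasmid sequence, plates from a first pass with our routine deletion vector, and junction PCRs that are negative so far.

1. Stop screening those plates. Suicide vectors give no crossovers in certain strains, and counterselection cannot create them.
2. Build a pVS1 donor, because replication should allow more chances to recombine.
3. Place FRT-flanked spectinomycin resistance and sfGFP between the arms, and sacB plus eforRed outside, to distinguish replacement from persistence.
4. Culture transformants overnight without antibiotics to permit plasmid loss.
5. Select on M9 containing spectinomycin and 10% sucrose. Keep green-only colonies, since red reveals backbone.
6. Verify by PCR, excise with Flp, and sequence before comparing delivery, because color alone proves no deletion.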